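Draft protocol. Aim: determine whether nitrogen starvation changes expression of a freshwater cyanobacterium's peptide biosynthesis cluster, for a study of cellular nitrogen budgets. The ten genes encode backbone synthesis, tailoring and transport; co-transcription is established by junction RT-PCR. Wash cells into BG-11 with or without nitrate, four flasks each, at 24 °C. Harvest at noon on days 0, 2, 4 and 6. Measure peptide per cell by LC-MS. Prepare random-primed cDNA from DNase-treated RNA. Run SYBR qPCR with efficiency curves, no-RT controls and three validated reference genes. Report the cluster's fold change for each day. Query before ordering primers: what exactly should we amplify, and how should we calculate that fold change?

The economical choice would be one amplicon in a backbone synthetase gene, standing in for all ten. Your controls already cover genomic DNA and unequal primer efficiency, and noon harvests keep the daily rhythm out of the comparison. Falling RNA content during starvation is manageable too, provided the references were validated in starved cells.

That leaves whether one gene can speak for the cluster. Junction RT-PCR shows that some transcripts span neighboring genes. It doesn't show that all segments rise and fall together. A long bacterial operon can have internal promoters, premature termination and processed pieces with different lifetimes. Nitrogen starvation could alter any of these, since it changes regulator activity and slows the translation that helps protect mRNA. Backbone, tailoring and transport genes could therefore change by different amounts, or even in opposite directions.

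Would LC-MS reveal a misleading proxy? Probably not, because peptide per cell also depends on precursor supply, export and division, so any mismatch would have a plausible explanation. I can't be sure the genes will diverge, but I think the risk justifies nine more primer pairs on the same cDNA.

So I would amplify a unique stretch of about 100 to 150 bases within each of the ten genes, avoiding conserved motifs repeated among synthetase modules. For each gene and flask, convert Cq to an efficiency-corrected quantity and divide by the geometric mean of the three references. Take log2 values and subtract the same day's nitrate mean from the starved mean, with confidence intervals based on the four flasks per treatment. Two raised to that difference is the fold change.

Report all ten values for each day. Give their geometric mean as a cluster fold change only where they agree within a margin set beforehand, and otherwise report the gene-by-gene pattern as the result.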